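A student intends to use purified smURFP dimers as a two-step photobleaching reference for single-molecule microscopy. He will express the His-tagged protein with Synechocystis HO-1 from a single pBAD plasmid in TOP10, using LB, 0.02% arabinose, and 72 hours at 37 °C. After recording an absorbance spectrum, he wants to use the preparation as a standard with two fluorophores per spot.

**1. Why might pure protein fail as this standard?**

A chain needs biliverdin to fluoresce. Both sites in a dimer can fill, but supplying HO-1 does not ensure that they do. Strong induction can leave only about one chain in five occupied, so few dimers would bleach in two steps.

**2. Which change should he test first, and how?**

He should try 0.002% arabinose, which can raise occupancy to roughly nine chains in ten. How reproducible that jump is remains to be seen, and total protein should fall by an unknown amount. He should therefore purify small cultures at both concentrations and compare yield and A642/A280, a relative measure of loading.

**3. Is a mostly loaded preparation good enough?**

No, because he needs both sites filled in nearly every dimer. Shaking 40 µM weakly induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C, followed by nickel repurification, can achieve that. He should spend the extra day and accept the batch once intact-protein LC-MS confirms near saturation.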